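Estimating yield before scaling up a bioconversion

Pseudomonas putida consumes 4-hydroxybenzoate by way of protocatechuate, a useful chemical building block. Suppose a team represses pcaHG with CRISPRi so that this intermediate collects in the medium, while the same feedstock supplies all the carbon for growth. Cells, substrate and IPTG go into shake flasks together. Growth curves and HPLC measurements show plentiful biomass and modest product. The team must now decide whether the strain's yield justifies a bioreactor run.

The decision should wait until the strain has been induced during early exponential growth. When the repressed gene is needed to use the only carbon source, inducing at inoculation can weaken the block, possibly because the least repressed cells outgrow the others. Later induction can lower the minimum growth rate almost twofold and send more carbon to product. The existing flasks may therefore undersell the strain.

Locate the induction point in a microplate. Wash an uninduced exponential preculture, adjust it to an OD600 of 0.1 in production medium, and load 180 µL per well. Take readings at 15-minute intervals. As soon as ln(OD) increases linearly, add 20 µL of tenfold IPTG, giving uninduced wells water. Include wells induced at inoculation and an induced non-targeting strain.

Enough growth must remain to dilute the enzyme already present. With blank-corrected readings, log2(plateau OD / induction OD) should exceed three, and very stable proteins can require more than six doublings. Follow the cultures for 24 hours or longer, expecting little response during the first doubling or two.

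Obtain growth rates from the slope of ln(blank-corrected OD) against time over short moving windows. Judge the post-induction minimum against both the earlier rate and the control at comparable density, which separates repression from substrate depletion. Verify that glucose restores growth. If neither timing has an effect, try raising dCas9 expression.

Next, repeat both schedules in flasks, taking the cue from each flask's own curve, since plate and cuvette readings differ. Calculate yield as moles of protocatechuate formed per mole of substrate consumed, and base the scale-up decision on the better schedule. This direct check is necessary because the timing advantage is known from just one guide and operon under leaky IPTG control, and it may not carry over to another step in the pathway.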